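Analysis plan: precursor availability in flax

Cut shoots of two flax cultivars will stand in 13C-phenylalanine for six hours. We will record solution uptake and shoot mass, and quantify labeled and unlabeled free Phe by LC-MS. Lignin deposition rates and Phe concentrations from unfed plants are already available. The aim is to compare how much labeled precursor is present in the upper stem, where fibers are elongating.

Upper-stem label will be measured directly, at matched distances from the cut. Uptake × feed concentration will serve only as a ceiling, because lignifying basal tissue probably intercepts Phe and consumes it faster than unfed rates imply. Uniform native Phe will not count as evidence of even delivery.

Upper standards will initially center on 5% of the labeled concentration in the lowest 2 cm and extend about twentyfold each way. This expectation comes from Arabidopsis and may not transfer, so rinsed, consecutive 2 cm segments from each cultivar will set the final range.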